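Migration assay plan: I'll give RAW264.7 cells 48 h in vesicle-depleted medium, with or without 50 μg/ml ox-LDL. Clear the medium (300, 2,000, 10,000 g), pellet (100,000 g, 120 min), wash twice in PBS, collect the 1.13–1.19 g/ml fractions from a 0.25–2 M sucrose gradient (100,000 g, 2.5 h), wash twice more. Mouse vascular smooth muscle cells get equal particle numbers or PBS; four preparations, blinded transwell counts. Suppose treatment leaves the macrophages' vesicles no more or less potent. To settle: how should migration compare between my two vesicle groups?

Your transwell counts will respond to anything that moves smooth muscle cells across the membrane, including ox-LDL itself. With equally potent vesicles, the question is whether enough ox-LDL survives purification to create a difference.

Direct stimulation would probably need something around a microgram per millilitre. As a rough estimate, 100 ml of medium starts with 5 mg, so about 0.02% would have to reach a 1 ml assay. However, ox-LDL is small, pellets poorly and is generally less dense than 1.10 g/ml, below your collection window. Even retaining 10% at each of five pelleting steps would leave only about 0.05 μg, before the gradient removes more. Aggregates pellet better, but large ones are lost during clearing, and the rest remain too buoyant for your fractions. Some could stick to vesicles, although an active dose is unlikely after four washes.

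Residual lipoprotein could also inflate your particle count, leaving the treated group with fewer real vesicles. That would require a substantial share of the counted particles to be contaminants. Single LDL particles are below the usual detection range of nanoparticle tracking, and the gradient should remove most countable aggregates, so I would expect little distortion.

Migration should therefore be about the same in your two vesicle groups, with a ratio near one. Both may exceed PBS if macrophage vesicles have baseline activity, and any increase in vesicle yield caused by ox-LDL is cancelled by dosing equal particle numbers.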